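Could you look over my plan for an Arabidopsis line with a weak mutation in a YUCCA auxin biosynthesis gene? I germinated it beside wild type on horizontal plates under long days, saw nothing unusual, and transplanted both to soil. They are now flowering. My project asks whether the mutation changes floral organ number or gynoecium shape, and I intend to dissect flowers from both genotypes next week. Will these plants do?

Yes, use them. Plate conditions become a concern when you look for weak auxin deficiency in seedling roots, where upright plates and three days of darkness before four of light can uncover a hidden defect. Your question concerns flowers formed on soil, so that root assay would not answer it. Keep the genotypes intermingled on the shelf, sample flowers at matching stages and stem positions, and score organ number and gynoecium shape blind to genotype. Treat each plant as one replicate, and compare the mutant with wild type in the ordinary way.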